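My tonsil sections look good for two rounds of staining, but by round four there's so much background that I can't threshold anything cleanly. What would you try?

My best bet is leftover signal accumulating between rounds, so I'd tighten up the bleaching or stripping first. To check, image a section after inactivation and before restaining, at your usual exposures.

- If earlier staining patterns remain, removal is incomplete. For dye bleaching, try two 30 minute treatments with fresh 4.5% hydrogen peroxide and 20 mM NaOH in PBS under white light. If you strip antibodies, confirm removal by reapplying secondary alone.
- If the blank is clean but haze appears after staining, antibodies are sticking nonspecifically. Reblock for 30 to 60 minutes each round with 3% BSA, halve the antibody concentration, and wash three times for 10 minutes with 0.05% Tween 20.
- If collagen or the whole section glows without antibody, suspect tissue damage or drying. Keep sections wet, minimize repeated heating, and wash out mounting medium thoroughly.

Also run the round four panel on a fresh section. If that looks dirty too, those antibodies need titrating or replacing.

For the next run, put weak markers first and abundant ones such as CD20 and CD3 last, keeping dim targets out of the green channel. If some background persists, subtract each round's registered blank image and gate on mean intensity per cell. Failing that, split the panel across two serial sections with two rounds each.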